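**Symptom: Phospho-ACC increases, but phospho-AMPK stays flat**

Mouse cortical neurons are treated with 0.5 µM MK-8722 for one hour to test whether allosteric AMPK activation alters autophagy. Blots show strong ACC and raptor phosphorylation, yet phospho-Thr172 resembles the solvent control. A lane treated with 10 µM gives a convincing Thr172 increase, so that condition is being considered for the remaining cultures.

**Explanation:** Nothing has failed. Allosteric binding can increase AMPK activity without additional Thr172 phosphorylation. Moving to 10 µM risks inhibiting respiration, which elevates AMP and mixes energy stress into the autophagy response.

**Action:** Judge activation by ACC and raptor. Stay at 0.5 µM, or step down towards 0.1 µM and keep the lowest dose at which both remain strongly phosphorylated. Regard a brighter Thr172 band as a caution, though it is not proof of stress. Neuronal sensitivity is uncertain, so verify that oxygen consumption is unchanged at your final dose.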